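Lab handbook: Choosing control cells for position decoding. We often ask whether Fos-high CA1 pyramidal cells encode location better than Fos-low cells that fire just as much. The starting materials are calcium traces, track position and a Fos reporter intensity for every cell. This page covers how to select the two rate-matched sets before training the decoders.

The customary shortcut is to pair cells by inferred rate, but such pairs probably differ in real firing. Spike for spike, Fos-induced CA1 cells give weaker calcium responses in slices, despite comparable kinetics and membrane properties. The Fos-high partner may therefore fire more, or differently, which could affect decoding.

1. Image and current-clamp neighbouring cells of each class with our usual indicator delivery, evoking counted spikes and bursts. Existing evidence is too slim to supply a factor for us.
2. Find g, the high-to-low ratio of integrated ΔF/F per spike, at each count. One factor is valid only if responses are about linear.
3. Divide each Fos-high cell's integrated ΔF/F per second by g, then pair it with an unscaled Fos-low value. This matters most, because it puts both sets on approximately the same spike scale.
4. Repeat pairing and decoding over the range of g across animals and counts, because a convincing advantage should survive that uncertainty.
5. If g is unavailable, call the sets "fluorescence-matched", because firing rate remains a possible explanation.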